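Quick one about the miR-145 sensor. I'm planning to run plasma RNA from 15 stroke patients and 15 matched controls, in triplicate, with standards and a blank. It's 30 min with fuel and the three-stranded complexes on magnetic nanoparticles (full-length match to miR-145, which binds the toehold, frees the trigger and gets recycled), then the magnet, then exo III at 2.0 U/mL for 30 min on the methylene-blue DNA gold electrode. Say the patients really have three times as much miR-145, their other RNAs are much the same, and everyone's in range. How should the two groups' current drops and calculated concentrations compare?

Each miR-145 molecule frees a trigger and is displaced by fuel to go round again. The magnet removes unreacted complexes, and the freed trigger lets exo III digest the electrode's methylene-blue DNA. With times and enzyme fixed, more target means more current lost. Unrelated RNAs lack the toehold and branch-migration match, and any small background should be similar in both groups.

So the patients should show larger current drops, and their calculated concentrations should average about three times the controls', allowing for person-to-person scatter. The drops themselves needn't be threefold apart. If your calibration is linear in log concentration, they will differ by about 0.48 times its slope per decade.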